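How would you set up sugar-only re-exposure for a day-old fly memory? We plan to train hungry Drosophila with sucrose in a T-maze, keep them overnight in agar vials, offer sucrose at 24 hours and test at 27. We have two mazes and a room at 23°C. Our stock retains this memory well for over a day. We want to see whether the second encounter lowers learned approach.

**Best answer:** Ordinary forgetting is the obvious concern at that interval, but your stock's retention leaves room to see a drop.

The open choice that matters is where the second encounter takes place. It's easy to treat that as logistics, yet the same reward can have different consequences for memory in different surroundings. A negative result then describes the setting as much as the memory.

With two mazes available, you might run the sugar step again with the odors disconnected. Sucrose given in maze tubes three hours after training leaves performance intact, however, and if the same holds at 24 hours, you could easily decide that a day-old memory is too consolidated to change. In housing vials, exposure at 24 hours does reduce performance at 27. This is an empirical finding from one laboratory, with no known explanation. Flies trained in vials also respond in vials, so merely leaving the training site isn't the key, and your second maze is no substitute.

Give the sugar in vials like the overnight housing, normally 25 ml with 3 ml of 1% agar. Line them with filter paper coated in dried sucrose, and line control vials with plain paper. Tip both groups in for five minutes, then return them to sugar-free agar. Aim for at least ten replicates per condition, each averaging two reciprocally trained sets. Keep the exposure free of added or stray odors, because pairing the sugar with a novel odor preserves the memory even in the right vial.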